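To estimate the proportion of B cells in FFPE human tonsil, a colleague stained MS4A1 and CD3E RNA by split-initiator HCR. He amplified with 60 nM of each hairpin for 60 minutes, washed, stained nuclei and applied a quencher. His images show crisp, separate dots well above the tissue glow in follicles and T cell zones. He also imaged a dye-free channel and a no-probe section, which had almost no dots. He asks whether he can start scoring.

He can score these slides as they are. Hairpin concentration becomes a concern when 60 nM is left on overnight, giving excess hairpins many hours to produce nonspecific signal. His reaction lasted one hour, within the conventional digital HCR window of 45 to 90 minutes, and his nearly empty control agrees with that. The usual price of a short reaction is dim signal, but his spots are easy to see. There is no reason to dilute the hairpins or restain.

The ordinary analysis applies.

1. Segment the nuclei and expand each outline slightly to take in cytoplasm. Stop at neighboring outlines, because lymphocytes are tightly packed.
2. Use the dye-free channel to find autofluorescent cells, and remove them from the analysis.
3. Detect spots in each marker channel and assign them to the outlines. Use identical detection settings for the stained sections and the control.
4. Plot spots per cell for each marker. Place the threshold at the upper tail of the low-count population, and inspect cells on either side of it in the images.
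5. Check that the positive cells look like lymphocytes, with MS4A1 concentrated in follicles and CD3E mainly between them.
6. Confirm that few cells are positive for both markers. Where they are, look for an outline that has captured part of a neighbor.
7. Divide the number of MS4A1-positive cells by the number of retained cells. Use fields spread across the section, so that follicles are fairly represented.

He should report that proportion together with his thresholds, exclusions and amplification conditions, and use the same protocol for the rest of the tonsils.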